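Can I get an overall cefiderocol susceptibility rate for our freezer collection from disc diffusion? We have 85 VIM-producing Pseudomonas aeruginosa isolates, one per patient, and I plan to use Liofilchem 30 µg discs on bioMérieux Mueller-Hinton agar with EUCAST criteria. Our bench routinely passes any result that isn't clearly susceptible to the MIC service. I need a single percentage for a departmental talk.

Yes, discs are a reasonable way to get that number.

The organisms that cause trouble with those discs and plates are NDM- and VIM-producing Enterobacterales, chiefly Klebsiella pneumoniae. Among them, many isolates look resistant by disc yet test susceptible by commercial microdilution, even when the zone is below the area of technical uncertainty. A rate taken from their zones can come out much lower than one based on MICs.

Your isolates share the VIM enzyme, but they are Pseudomonas. In VIM-producing Pseudomonas, discs rarely disagree with microdilution, and your bench already confirms the occasional resistant result. There is nothing to add to your plan.

Set up the plates with your normal quality control, and interpret the zones against the current EUCAST breakpoints for Pseudomonas. Add the clearly susceptible isolates to any that come back susceptible from the MIC service, divide by 85, and multiply by 100. Put that percentage on your slide, along with the number of isolates and the testing method.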